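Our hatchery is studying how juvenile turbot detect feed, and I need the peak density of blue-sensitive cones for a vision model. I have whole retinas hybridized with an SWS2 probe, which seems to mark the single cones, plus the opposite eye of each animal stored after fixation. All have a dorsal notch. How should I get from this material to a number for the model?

Feeding probe counts straight into the model risks giving your turbot too few blue-sensitive cones and shifting their best-sampled direction of view. The likely reason is that cones detach unevenly during hybridization, even in preparations that stain well.

Use the stained tissue to answer one question: in intact areas across the retina, does SWS2 mark virtually all single cones and nothing else? If so, single-cone shape is your marker, and the number should come from the stored eyes.

Mount those retinas unhybridized, photoreceptors uppermost. Count single cones with an optical fractionator at roughly 200 systematic random sites, seeking a coefficient of error under 0.1 and adding sites near the maximum. Divide by frame area in mm², apply a Gaussian kernel matched to the grid spacing, and give the model the smoothed peak.

The size of any loss in turbot is uncertain, so compare the two eyes region by region, remembering that shrinkage can conceal a deficit. If SWS2 marks only some single cones, you will need to map the probe in several animals and treat the peak as probably low.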